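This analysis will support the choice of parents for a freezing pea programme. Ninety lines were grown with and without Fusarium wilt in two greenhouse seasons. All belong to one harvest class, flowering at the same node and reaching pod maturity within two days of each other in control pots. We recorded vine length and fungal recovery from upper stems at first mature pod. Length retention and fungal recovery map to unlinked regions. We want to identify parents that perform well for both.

The lines will be ranked on each trait in the standard way. Unlinked loci can give a false expectation of independence when a population mixes fast and slow developers, because two traits that each follow maturity will tend to follow each other. These peas share one developmental schedule, so there is no meaningful spread in maturity to produce that effect, and no timing covariate is planned.

1. We will express each line's mean inoculated vine length as a fraction of its control mean, and fungal recovery as the percentage of stem pieces with outgrowth.

2. We will draw a scatter plot and report the simple correlation for each season, with a confidence interval. The maps give us no reason to expect a strong relationship, and we will read the estimate as it stands.

3. We will retain lines that fall in the better third for both traits. Under independence, about one line in nine should qualify in a given season.

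4. We will give priority to lines that qualify in both seasons, and use markers to choose crosses that combine the favourable alleles.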